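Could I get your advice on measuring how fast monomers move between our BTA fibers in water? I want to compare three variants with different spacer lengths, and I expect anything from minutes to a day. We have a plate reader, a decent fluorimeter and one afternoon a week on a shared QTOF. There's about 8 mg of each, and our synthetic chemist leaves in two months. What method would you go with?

I'd use hydrogen/deuterium exchange on the QTOF, since it needs no synthesis, and dyes could mask the spacer effects.

Assemble each variant identically at about 500 µM, dilute 100-fold into D2O at fixed temperature, and follow the loss of molecules with undeuterated amides. Stagger the dilutions so that 1 to 24 hour samples are ready for your slot, and measure the first minutes live. Check that fibers survive dilution, and include a fully exchanged control. Triplicates need under 1 mg each.

This reports monomer release indirectly, and water entering fibers can contribute. To demonstrate transfer itself, mix fibers separately doped with 2 to 5% Cy3 or Cy5 BTA and follow FRET in the fluorimeter. Run an exchange pilot this week, so your chemist has time to make those if needed.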